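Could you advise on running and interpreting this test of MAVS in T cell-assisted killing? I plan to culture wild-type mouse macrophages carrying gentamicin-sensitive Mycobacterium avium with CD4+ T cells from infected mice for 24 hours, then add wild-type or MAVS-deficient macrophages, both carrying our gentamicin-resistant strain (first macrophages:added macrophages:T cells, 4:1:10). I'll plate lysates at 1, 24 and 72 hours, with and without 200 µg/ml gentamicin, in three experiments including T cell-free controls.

The selective plates are what let you follow the added macrophages within the mixture. Colonies on gentamicin represent the bacteria they brought in, while plain plates count both strains, so the difference estimates the load from the first macrophages.

Could the resistance itself change how well the bacteria survive inside cells? It might, and that would matter if you were comparing marked bacteria in one genotype with unmarked bacteria in the other. But your wild-type and MAVS-deficient macrophages carry the same strain, and each has its own T cell-free control, so any fitness cost is shared. To hide a MAVS effect, the strain would have to be so feeble that it disappeared unaided, or almost untouched by T cell help, and your wild-type counts will show either directly. I would keep the strain as planned.

For the run, infect both added populations at the same multiplicity, wash off free bacteria, and add equal numbers of viable cells. Keep gentamicin in the agar only, collect floating as well as adherent cells, and plate serial dilutions. Divide the 24- and 72-hour resistant counts by the matching 1-hour count to allow for differences in uptake. Then, for each genotype, calculate the log reduction with T cells relative to without them, treating the three experiments as your replicates. M. avium grows slowly, so expect the clearest separation at 72 hours. A fall below the 1-hour count indicates net killing, whereas a smaller rise shows only restricted net growth.

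Your test of MAVS is the difference between those two reductions. If T cells lower the counts equally in both genotypes, MAVS in the added macrophages is dispensable under these conditions. If the reduction is consistently smaller in the deficient cells, macrophage MAVS contributes to T cell-assisted control of the bacteria.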